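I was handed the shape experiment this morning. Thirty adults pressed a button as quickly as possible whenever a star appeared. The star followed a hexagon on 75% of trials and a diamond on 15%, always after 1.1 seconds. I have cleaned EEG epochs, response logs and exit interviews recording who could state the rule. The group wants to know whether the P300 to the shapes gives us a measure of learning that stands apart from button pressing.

My instinct is to subtract diamond from hexagon. But someone could know the rule and only occasionally bother to get ready. If the P300 follows getting ready, I would score that person as having learned little.

I need two contrasts, using detected stars and keeping early and late blocks, and aware and unaware people, apart.

To fix behaviour, I'll pair every diamond trial with an unused hexagon trial from the same person, within 5 ms in response time, taking the nearest in the session. I'll average hexagon minus diamond parieto-occipital amplitude at 300–600 ms, then repeat at 10 and 15 ms.

To fix the cue, I'll compute fastest-third minus slowest-third amplitude among hexagons.

I'll set both beside the raw difference, bootstrapping over people. If the first disappears and the second resembles the raw effect, I'll call it cue use and take knowledge from the interviews. Survival at every tolerance would suggest sensitivity beyond speed.

Published results are mixed, so I must test this here. Diamond pairs will be scarce, and a wide interval could hide a small knowledge signal.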